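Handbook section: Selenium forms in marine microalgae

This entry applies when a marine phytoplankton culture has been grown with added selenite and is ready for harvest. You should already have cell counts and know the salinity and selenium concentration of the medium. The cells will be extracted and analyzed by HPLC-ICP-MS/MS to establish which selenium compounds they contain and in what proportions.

Most newcomers reach for a filter and a bottle of saline. That leaves selenite on the outside of the cells, and after extraction it looks just like selenite from within. The essential change is to wash three times by centrifugation, with phosphate present every time.

1. Make up 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, and keep it on ice. Phosphate removes more selenite than salt alone, probably by competing for surface sites. Leave out calcium and magnesium because they can precipitate it.
2. Collect the cells at 5,700 × g for 20 minutes at 4 °C. Avoid glass-fiber filters, which can leave several times more selenite even after washing.
3. Resuspend the pellet in the cold solution in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and draw off the liquid. Droplets matter, because 10 µL of medium at 100 µg Se/L holds 1 ng.
4. Wash twice more, then freeze the pellet in liquid nitrogen at once to halt metabolism.
5. For each new organism, divide a pooled culture among one, two and three washes, with and without phosphate. Measure the extracts per cell, checking selenite by standard addition. A clean rinse cannot show what is still attached.
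6. Look for selenite flattening out while organic peaks stay level. A continuing decline calls for testing another wash. Shrinking organic peaks suggest leakage or lost cells, so adjust salinity or spin force.
7. Record what remains as putative, wash-resistant selenite, because neither its identity nor its location is proven.

These settings are workable but not optimized, and support is limited to very few species in stationary phase at 100 µg Se/L. Revalidate for fragile, freshwater or calcified cells, matching the medium's osmolality. Whether calcified cells need decalcifying is unknown.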